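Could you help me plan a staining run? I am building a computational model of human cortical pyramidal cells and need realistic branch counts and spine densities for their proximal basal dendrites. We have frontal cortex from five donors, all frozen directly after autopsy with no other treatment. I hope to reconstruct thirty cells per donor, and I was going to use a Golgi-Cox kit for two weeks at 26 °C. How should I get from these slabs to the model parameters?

Change the incubation first: use an ice-water bath and allow 30 days. At 26 °C, your unfixed cortex is likely to break down enzymatically during staining. You could run short of traceable cells, and your model would inherit artificially low spine densities.

Start with neighbouring pieces from one donor, one on ice and one at 26 °C. Cold staining works in frontal cortex, but the size of its advantage there is unknown.

For the cold runs, cut the tissue to 3 mm as soon as it yields and put it straight into prechilled solution. Shield the sealed jars from light, never let the ice run out, and refresh with chilled solution on days 1, 8, 15, 22 and 28. Do not stop at two weeks, when cell bodies look plentiful but spines and branches are still filling.

After three days in 30% sucrose, cut 100 µm sections. Trace at consistent depths, ignore vessels, and summarise Sholl intersections and spines per 100 µm by donor. Cold suits your proximal measurements, but distal tips may be missing, so do not treat traced lengths as complete.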